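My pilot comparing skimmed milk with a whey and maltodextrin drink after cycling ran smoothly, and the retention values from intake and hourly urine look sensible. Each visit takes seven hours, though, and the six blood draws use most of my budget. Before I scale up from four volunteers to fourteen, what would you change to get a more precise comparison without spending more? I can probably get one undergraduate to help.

I'd drop the blood draws, or keep just baseline and final samples if a blood measure answers a specific question. Retention comes from intake and losses, so the savings are better spent on extra volunteers.

Precision then depends on making each person's two visits alike. Supply the previous evening's meal and breakfast, prescribe morning water, check arrival urine specific gravity and match start time, room temperature and mass loss. Balance treatment order, and add a familiarisation ride if you can.

Have the undergraduate weigh drinks, run timed urine collections and weigh any stools, so you can stagger two or three volunteers per day. Carbohydrate malabsorbed after exercise may increase stool water more with one drink, so subtract that too, trying 75% and 90% of stool mass.

If the pilot curves have stopped separating by four hours after drinking, finish there and ask about later diarrhoea. Check fourteen against published within-person variability too, since four people give a shaky estimate.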